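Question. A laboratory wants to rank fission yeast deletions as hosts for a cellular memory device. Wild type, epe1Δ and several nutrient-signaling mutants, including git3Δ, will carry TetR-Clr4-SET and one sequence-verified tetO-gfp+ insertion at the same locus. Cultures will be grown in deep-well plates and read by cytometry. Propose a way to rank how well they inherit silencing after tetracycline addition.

Model answer. Position effects can be dismissed because the insertion site is shared.

However, each host must write the state as well as store it. Ranking storage by what remains penalizes anything that writes poorly, so a weakly silenced mutant could be rejected for an inheritance defect it doesn't have.

This applies to git3Δ. It lowers Epe1 and increases native boundary spreading, yet, like low glucose and unlike epe1Δ, it compromises this reporter's silencing before tetracycline. The reason is unknown.

Ranking should therefore have two stages. First, measure every strain untreated, with an off gate at the 99th percentile of GFP-negative cells, and compare full distributions with silenced wild type. Then rank only matching strains by final over initial off fraction, allowing for doublings. For shifted strains, that ratio cannot compensate for different chromatin and becomes unstable when off cells are scarce. List those separately as defective in initial silencing, with inheritance undetermined.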